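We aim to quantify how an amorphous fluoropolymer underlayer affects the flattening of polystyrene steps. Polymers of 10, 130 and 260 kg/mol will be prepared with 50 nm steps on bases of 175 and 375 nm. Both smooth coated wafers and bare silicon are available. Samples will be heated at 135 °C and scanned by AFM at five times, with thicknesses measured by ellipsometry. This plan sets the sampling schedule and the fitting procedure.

Scheduling will allow for substantial slip, even though levelling suppresses it relative to dewetting. We will estimate the slip length from 1/b = 1/{aN[1 + (N/Ne)²]} + n/(aNe), where N is molar mass divided by 104 g/mol. The constants a = 0.3 nm, Ne = 517 and n = 0.45 must be used as a set.

Only the shortest polymer should have b near 30 nm. Both polymers above 100 kg/mol should lie on a plateau around 300–350 nm, whose scale is monomer size times entanglement length, aNe. No-slip annealing times will be divided by 1 + 3b/h₀, taking h₀ as base plus half the step. For the long chains, this factor is about six in the thinner films and three and a half in the thicker ones.

Because one profile cannot reliably distinguish slip from lower viscosity, every coated sample will be heated beside a silicon twin. Fitting the twin with b = 0 gives v, surface tension over viscosity. With v and thicknesses fixed, we will fit b alone using ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

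We will check for collapse against x/t^(1/4) and agreement between thicknesses. If collapse fails after the initial transient, we will consider a strong-slip model.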